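A C turns into a T near the spot where a bacterial regulator sat. That is how a regulator fused to an editing enzyme records its binding sites. You would expect the record to strengthen daily, but it can crest and fade, probably because harmful edits leave their carriers with fewer descendants.

On a yeast plate, you can see a similar contest. With a CRISPR plasmid containing two GAL1 promoters, small colonies are the better bet for edits. The large ones have probably lost editing components through recombination between the promoters, and grow unencumbered.

The common thread is that multiplying cells compete, and relief from a burden pays. Now try a prediction.

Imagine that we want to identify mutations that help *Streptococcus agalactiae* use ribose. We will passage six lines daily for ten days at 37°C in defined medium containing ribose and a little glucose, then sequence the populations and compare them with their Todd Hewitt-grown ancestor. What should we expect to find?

Notice that the lines face a whole new environment along with the one ingredient that interests us. Selection will reward escape from any of its costs, intended or otherwise. The base medium is our counterpart to the editing load, and daily passage provides the time to outgrow the ancestor. We might find one gene altered in several lines and wrongly credit ribose.

I would watch *fabT*, which encodes the repressor of fatty acid synthesis. Glucose-based defined medium can enrich its mutants in only one to three overnights. Whether that happens with ribose needs checking.

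Grow the founders in Todd Hewitt and wash them just before starting, with no preliminary adaptation. We cannot simply harvest early, because prolonged growth is the experiment. So passage wild-type controls alongside, in the same defined medium with glucose alone, and sequence their genomes too. If *fabT* mutations rise in both sets, do not attribute them to ribose.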